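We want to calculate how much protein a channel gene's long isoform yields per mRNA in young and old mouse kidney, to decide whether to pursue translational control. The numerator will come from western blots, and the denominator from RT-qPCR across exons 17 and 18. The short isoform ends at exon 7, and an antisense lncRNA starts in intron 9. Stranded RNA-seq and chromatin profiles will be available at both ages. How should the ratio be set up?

Begin with what the denominator counts. A primer pair amplifies any cDNA containing its target, wherever the RNA began. Let L be the amount of long mRNA, and I the amount of any sense RNA that starts internally and splices onto the same late exons. With equal detection, the distal signal is D = L + I.

For long protein P, you want P/L but would obtain P/(L + I). A change in I alone could therefore pass for translational control. Both templates have the same strand and amplicon, so melting, sequencing the product and strand-specific reverse transcription cannot separate the terms.

At Trdn in mouse heart, I is real: a sense RNA with no open reading frame starts beside an internal antisense promoter and joins the long isoform's 3′ exons. Its share of the signal isn't established, so there is no correction factor to borrow. Whether your kidney gene has an equivalent must be checked, as follows.

1. Confirm the short isoform's terminal exon, and place the antisense promoter using open chromatin, H3K4me3 and H3K27ac.
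2. Examine sense-strand reads beside it at both ages. A first exon has nothing upstream to join, so look for an exon that splices onward into host exons but receives no splices. This decides whether I belongs in the equation.
3. Confirm on the blot that the long protein is present.
4. If the new exon appears, try a forward primer in exon 9 and a reverse in exon 10. The internal RNA lacks exon 9, so by design I drops out. A wholly upstream pair could instead add RNAs that end early.
5. Validate the new pair. It should detect a sample making long protein and give little or no signal from one with the internal RNA but no long protein.

If good coverage reveals no internal RNA, use P/D. Otherwise, calculate the ratio only with a validated exon 9–10 measurement as its denominator.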